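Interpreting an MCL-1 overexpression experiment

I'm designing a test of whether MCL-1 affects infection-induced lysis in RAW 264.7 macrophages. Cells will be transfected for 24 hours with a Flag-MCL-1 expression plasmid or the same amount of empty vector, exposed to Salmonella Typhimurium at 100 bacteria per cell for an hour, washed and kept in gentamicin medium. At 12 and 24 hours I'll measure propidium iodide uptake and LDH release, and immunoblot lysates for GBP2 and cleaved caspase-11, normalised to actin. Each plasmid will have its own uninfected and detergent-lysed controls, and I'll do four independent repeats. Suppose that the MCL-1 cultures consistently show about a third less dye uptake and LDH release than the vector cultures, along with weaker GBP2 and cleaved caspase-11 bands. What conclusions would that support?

Transfection is the first consideration, because RAW 264.7 cells often take up plasmid poorly. Untransfected cells would dilute an MCL-1 effect towards zero, however, and could not create a consistent difference. For purely cell-autonomous protection, a one-third reduction requires expression in at least roughly a third of the cells that would otherwise die. That is demanding but achievable with efficient delivery, and Flag staining would establish the fraction. Poor uptake would chiefly undermine a negative result.

The next question is whether the effects of transfection cancel. Plasmid DNA can induce interferon, which primes GBP2 and caspase-11, but both groups receive the same amount by the same procedure. With comparably clean preparations, that priming should be largely shared. MCL-1 could also improve survival before infection, changing the cell number and background death. Separate uninfected and detergent-lysed controls correct the lysis measurements for both, and a modest change in bacteria per cell is unlikely to matter much at a ratio of 100. On the blots, greater loss of dying cells from vector wells would tend to remove cleaved caspase-11 from those lysates, understating the observed difference.

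The remaining risk concerns mechanism. Propidium iodide and LDH both report membrane failure, including necrosis following apoptosis, which MCL-1 could plausibly reduce at these late times. The weaker GBP2 and cleaved caspase-11 bands favour a contribution from the noncanonical inflammasome, but do not show how much of the protection runs through it.

The results would support the conclusion that MCL-1 overexpression reduces Salmonella-induced lysis in these cultures by about a third, with lower GBP2 abundance and less cleaved caspase-11, consistent with dampened caspase-11 pyroptosis. They would not establish direct regulation of GBP2 or a role for endogenous MCL-1. Attributing the protection to that pathway would require showing that it disappears when caspase-11 is removed.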